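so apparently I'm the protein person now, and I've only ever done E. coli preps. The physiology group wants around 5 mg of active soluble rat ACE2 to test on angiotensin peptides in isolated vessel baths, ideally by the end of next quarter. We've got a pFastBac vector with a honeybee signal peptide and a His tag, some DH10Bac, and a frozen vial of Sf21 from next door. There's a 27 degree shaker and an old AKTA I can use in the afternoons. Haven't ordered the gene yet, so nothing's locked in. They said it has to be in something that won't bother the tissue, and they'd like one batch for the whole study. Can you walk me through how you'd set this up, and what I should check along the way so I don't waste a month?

Your setup will do this. Allow 8 to 10 weeks and budget for 1 to 3 mg/L until you have a pilot yield.

1. Order the codon-optimized rat ectodomain, roughly residues 19 to 740, without its native signal peptide. Put the His tag just after the honeybee peptide and add a stop codon. ACE2 is a carboxypeptidase, and the human ectodomain can trim off its own C-terminal tag during culture, so rat may too. If the group doesn't need the dimer, the catalytic domain (about 19 to 615) is also active and more likely to keep a C-terminal tag.
2. Thaw Sf21 now, in the medium next door uses. Shake at 27 °C and about 120 rpm, keeping them between 0.5 and 3 million/mL and above 95% viable. Freeze backups.
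3. Transform DH10Bac, restreak white colonies and confirm the bacmid by PCR.
4. Transfect, collect virus after about five days and amplify once or twice. Look for swollen cells that stop dividing. Store virus dark at 4 °C.
5. Infect 50 mL pilots at 1.5 million cells/mL with 1:100 and 1:1,000 virus, sampling at 48, 72 and 96 hours. Blot with both anti-ACE2 and anti-His, since strong ACE2 with weak His suggests tag loss, while two weak signals suggest poor expression. Before scaling, confirm secretion, nickel binding, and cleavage of a fluorogenic ACE2 substrate that MLN-4760 blocks.
6. Grow enough for 10 mg, probably 4 to 6 L, harvesting at around 80% viability. The protein is in the supernatant, so keep that.
7. Insect medium strips ordinary nickel resin, so use Ni Sepharose excel or buffer exchange first. Wash with 10 to 20 mM imidazole and elute with 300 mM. Avoid EDTA, since ACE2 needs zinc.
8. Run Superdex 200 in 10 mM HEPES, 150 mM NaCl, pH 7.4, without azide or glycerol. Clean the AKTA with 0.5 M NaOH beforehand, because endotoxin alters vessel responses.
9. Pool everything, sterile filter and snap freeze single-use aliquots. Check endotoxin and angiotensin II conversion on a thawed one.

Have the physiologists try pilot protein and matching buffer early, since bath volumes could change the amount needed. If yields are poor, try High Five cells, or outsource HEK293 expression if time is short.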